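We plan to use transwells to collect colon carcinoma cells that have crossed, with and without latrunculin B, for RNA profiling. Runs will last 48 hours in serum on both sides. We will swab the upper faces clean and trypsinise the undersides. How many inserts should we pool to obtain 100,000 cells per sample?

Contamination by cells that never crossed is the familiar concern, but swabbing addresses it. The harvest, though, takes only what a surface retains, and such a catch is both incomplete and selective. Filtering seawater likewise underrepresents the smallest microbes, which escape with the liquid.

Here the escapees are loosely anchored cells, and latrunculin B can increase their number. Pooling more undersides would reach the target yield while still giving a profile of the firmly attached cells alone.

Because cells can cross and then drop into the lower well, count that well before fixing the number of inserts. In a pilot for each group, trypsinise and count underside and floor cells separately, and pellet the lower medium to count viable floaters. Divide 100,000 by the combined yield per insert and round up. Then harvest all three fractions for every RNA sample.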